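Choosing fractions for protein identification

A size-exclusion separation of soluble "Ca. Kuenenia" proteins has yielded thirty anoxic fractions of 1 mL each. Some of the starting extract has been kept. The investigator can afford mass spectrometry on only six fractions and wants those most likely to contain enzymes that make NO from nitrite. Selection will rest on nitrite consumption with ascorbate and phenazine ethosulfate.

A sound shortlist depends on detecting weak peaks, so screen the fractions in unshaken vials. Ample headspace favors activity, probably through NO removal, yet shaking to assist that removal has been seen to cost activity. A minor enzyme could then disappear into the blank and never be identified.

For each anoxic 0.3 mL reaction, use 50 µL of fraction with final concentrations of 200 mM phosphate (pH 6.2), 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite. Stand the reactions in sealed 20 mL vials in darkness at 30 °C, sampling across two to four hours. Include column-buffer blanks and diluted starting extract.

Each fraction's activity in nkat equals its linear, blank-corrected rate in µM/s × 6 × its volume in mL. Compare the sum with the activity loaded, allowing for losses of about a third or more. Submit fractions representing every peak, remembering that co-elution identifies only candidates.

Evidence on agitation is limited. Introduce it only if it outperforms standing incubation on an active fraction, with blanks for both.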